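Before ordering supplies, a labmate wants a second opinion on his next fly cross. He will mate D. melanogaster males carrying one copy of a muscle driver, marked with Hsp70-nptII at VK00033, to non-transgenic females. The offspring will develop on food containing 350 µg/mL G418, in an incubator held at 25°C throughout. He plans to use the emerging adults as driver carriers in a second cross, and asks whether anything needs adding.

His plan is sound. An Hsp70-driven marker is worth a second look because some need heat shock during development. Homozygotes with hph in the CP6 cassette need it for hygromycin selection at this very docking site, and blasticidin resistance is incomplete without it at one insertion on TM6B. An untested site or construct would also call for comparing heated and unheated vials.

His marker, however, is nptII at VK00033. Basal expression there gives enough G418 resistance at 25°C, making this the preferred combination when there is a choice. A 37°C bath would bring no needed protection and could kill some of his parents.

He can proceed in the usual way.

1. Prepare food with 350 µg/mL G418, mixing the drug in evenly after the food has cooled but before it sets. Make a few vials with solvent alone.
2. If the lab has not used this dose in his genetic background, titrate it as for any selection, since effective doses can differ up to about twofold. Rear single-copy carriers and matched non-carriers at 25°C on solvent and several doses around 350 µg/mL. Take the lowest that kills all non-carriers without appreciably lowering carrier survival.
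3. Collect virgin females and set up the cross on the drug food. Alongside it, put non-transgenic parents on the same batch to confirm that their offspring die, and on solvent food to confirm that they breed.
4. Leave all the vials at 25°C, and remove the parents within a week so that they cannot be confused with their offspring.
5. Collect the adults as they emerge over the following two weeks, taking any females for the next cross as virgins. About half of the offspring inherit the driver, so set up enough vials to allow for losing the other half.

The parental stock can stay on regular food. He should order the G418 and run the cross unheated, as proposed.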